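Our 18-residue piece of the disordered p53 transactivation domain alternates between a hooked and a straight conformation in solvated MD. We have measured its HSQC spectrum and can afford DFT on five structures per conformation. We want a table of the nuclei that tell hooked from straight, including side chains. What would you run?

The usual first move is to add hydration waters until calculated amide shifts match the HSQC. That trades a largely canceling offset for noise, because five arbitrary solvent configurations can swamp most of the contrast, particularly for protons and side chains. Use a continuum by itself.

Take each conformation's central frame and four neighbors within about 2 Å RMSD. After PM7 relaxation inside immobilized waters, remove the waters. Get quick empirical predictions from SPARTA+ and PPM, whose discrimination often equals or exceeds DFT's. For fuller coverage, run GIAO ωB97X-D3/cc-pVDZ in COSMO at ε = 78.4. Subtract each shielding from the reference shielding and add the reference shift.

Tabulate the absolute gap between means divided by the square root of the average of the two variances. Mark values over 3.29, checking all nuclei since atom type will not forecast them. Flag amides that gain an internal hydrogen bond as uncertain.

The evidence is limited and groups disagree, so calculate one fragment both ways across all ten frames before committing your budget.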